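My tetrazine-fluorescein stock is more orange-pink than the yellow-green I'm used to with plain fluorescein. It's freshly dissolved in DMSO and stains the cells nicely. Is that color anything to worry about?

No, that color is normal. Tetrazines are themselves pink to red because they absorb weakly at around 520 to 540 nm, and together with fluorescein's yellow that gives orange-pink. The tetrazine also partly quenches the fluorescein until it reacts, so you see less of the familiar green glow. Concentration and solvent affect the shade as well, so a DMSO stock won't look like fluorescein in buffer. Since it stains your cells nicely, carry on using it.

To keep it that way, split it into small single-use aliquots and store them dark and dry at −20 °C or below. Let each tube reach room temperature before opening, because DMSO readily picks up water. Make the aqueous dilution just before staining, and keep it away from reducing agents such as DTT and TCEP, which can inactivate the tetrazine.

The change worth watching for is a stock that loses its pink tint and turns plain yellow, especially if staining weakens too. That suggests the tetrazine has degraded, even though the solution may still fluoresce brightly. If you ever doubt an old aliquot, dilute a little into buffer at pH 7.4 and add an excess of a BCN or TCO compound. Active dye should get clearly brighter within minutes.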